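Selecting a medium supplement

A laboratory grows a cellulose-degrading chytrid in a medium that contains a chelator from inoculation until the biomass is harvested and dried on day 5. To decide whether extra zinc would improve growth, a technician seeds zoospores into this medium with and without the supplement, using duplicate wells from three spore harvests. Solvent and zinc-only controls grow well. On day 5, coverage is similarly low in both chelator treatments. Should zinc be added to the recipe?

The chelator stays in this culture until the biomass is dried, so only growth in its presence matters. A further period in plain medium is needed when the question concerns survival, because arrested and dead spores cover similarly little area. Here, a spore that could recover later contributes nothing more to the harvest.

Use the day 5 images as planned. Subtract chelator-only coverage from coverage with zinc and chelator, and estimate the uncertainty while accounting for spore harvest. Unless that comparison supports a useful gain, leave this supplement out of the recipe.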